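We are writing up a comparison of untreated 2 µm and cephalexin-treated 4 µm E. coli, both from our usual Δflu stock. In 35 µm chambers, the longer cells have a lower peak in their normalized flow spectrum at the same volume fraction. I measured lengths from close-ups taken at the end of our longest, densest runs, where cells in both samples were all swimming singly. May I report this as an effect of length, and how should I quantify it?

Velocity fields record cells moving together whether fluid or adhesion couples them. That matters when cephalexin is used on E. coli expressing Antigen 43, because elongation can then greatly increase clumping. Your stock lacks flu, which encodes that adhesin, and your close-ups show separate cells under the most demanding conditions. You can go ahead with the ordinary length comparison on the data you have.

For each movie, take the Fourier transform ṽ(q) of the velocity field and form E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where A is the area in view. Locate the peak q* at high density, and report π/q* as the vortex size. Report E(q*) less its dilute value as the strength of collective motion. Plot that against the locally measured volume fraction for each length, with uncertainty from independent cultures.

A lower peak for the longer cells is plausible and gives no reason to suspect a fault. State the chamber height alongside the conclusion, since the difference may disappear in much thinner chambers, and confine your claim to the lengths you measured.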